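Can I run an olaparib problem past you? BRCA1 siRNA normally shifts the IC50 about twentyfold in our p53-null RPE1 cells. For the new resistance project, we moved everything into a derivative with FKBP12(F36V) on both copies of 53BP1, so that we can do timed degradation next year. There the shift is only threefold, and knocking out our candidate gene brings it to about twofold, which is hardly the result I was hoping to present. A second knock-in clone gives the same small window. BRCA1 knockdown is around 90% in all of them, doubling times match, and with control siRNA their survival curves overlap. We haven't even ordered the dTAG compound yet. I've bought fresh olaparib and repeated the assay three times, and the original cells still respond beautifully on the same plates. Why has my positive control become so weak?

Most likely the tag has reduced 53BP1 abundance or function even without dTAG. Losing 53BP1 function restores homologous recombination in BRCA1-depleted cells, causing olaparib resistance, while growth and control siRNA curves can look normal. Two matching clones argue against a clonal accident.

1. Blot 53BP1 beside the original cells, using an antibody against 53BP1 itself. Low protein suggests destabilisation or disrupted expression, so sequence the junctions too.
2. Compare 53BP1 and RIF1 foci one to two hours after 5 Gy, since normal abundance doesn't prove function.
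3. After BRCA1 knockdown, score RAD51 foci four to six hours after irradiation. Restored foci, with little further olaparib resistance from 53BP1 siRNA, would support this explanation.

If confirmed, retag the other terminus or try a smaller degron, checking for the twentyfold shift first. Meanwhile, test your candidate in the original cells. Having the tag in both control and knockout doesn't cancel it out, because cells that are already mostly rescued could be masking a substantial effect.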